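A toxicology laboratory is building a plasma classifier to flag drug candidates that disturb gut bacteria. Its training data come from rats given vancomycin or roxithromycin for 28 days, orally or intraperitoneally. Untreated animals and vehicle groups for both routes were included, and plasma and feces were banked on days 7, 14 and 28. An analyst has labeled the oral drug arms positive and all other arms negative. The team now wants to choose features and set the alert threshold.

Training on these labels could teach the classifier to ignore real bacterial disturbance, giving a threshold that misses moderate cases.

**Question 1. Which labels are doubtful, and why?**

The injected drug arms are doubtful negatives. Roxithromycin enters the gut after injection. Vancomycin is cleared mainly by the kidneys, yet repeated intraperitoneal doses can still lower secondary bile acids and hippuric acid, typically less than oral doses do. Calling these animals unaffected penalizes the very features the classifier needs.

**Question 2. How should the labels be checked?**

First confirm that fasting and bleeding times were standardized, and use pilot variance to judge whether the groups are large enough. Control cholic acid can vary a thousandfold, dwarfing technical error. Measure drug levels and community composition in feces from both routes, remembering that metabolites can change with little change in composition.

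Next compute log10(value / median of concurrent untreated controls) for all three days. Fit a mixed model with fixed treatment and day effects and a random animal effect. Compare each arm with its own vehicle, then apply Ward clustering to the t-values of responsive metabolites.

An injected arm that joins the oral arms and repeatedly loses several secondary bile acids must not serve as a negative class or a subtracted baseline. Hold it out and use the vehicle groups as negatives. The fecal measurements matter because support for these patterns is limited and biliary delivery of vancomycin is unproven.

**Question 3. How should the features be read once the labels are fixed?**

Secondary bile acids should remain candidates. Rising taurine-conjugated primary bile acids indicate gut exposure more selectively, but requiring that rise could miss injected vancomycin. Hippuric acid tends to fall whatever the route and should not trigger an alert alone. It depends on host glycine conjugation too, and kidney injury markers must be checked before bacteria are blamed.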